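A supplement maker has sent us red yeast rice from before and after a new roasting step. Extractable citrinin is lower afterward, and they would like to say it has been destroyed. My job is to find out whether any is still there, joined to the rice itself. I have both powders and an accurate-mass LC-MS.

Rice is largely starch, so my reference should be citrinin heated with starch (140 °C, one hour). The convenient substitute, methyl glucoside, could falsely reassure me by using up citrinin without leaving recognizable conjugates. I will digest the reference, a starch blank and both powders with α-amylase before injection.

Looking for the intact ester would miss nearly everything. Subtracting both water and CO₂ from citrinin plus sugar gives my positive ions, m/z 369.154 and homologues 162.053 apart. These assignments are tentative, so I will check for fragment 207.102. Their toxicity remains untested.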